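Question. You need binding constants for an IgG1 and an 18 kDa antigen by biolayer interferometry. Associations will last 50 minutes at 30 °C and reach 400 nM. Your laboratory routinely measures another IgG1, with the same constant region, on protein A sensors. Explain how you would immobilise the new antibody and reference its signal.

Model answer. The measurement needs an attached layer to last through a long treatment. Weakly held material can escape meanwhile and lower the reading, as when macrophages detach from brain cavity walls during staining and are undercounted.

Captured antibody is similarly vulnerable, and some antibodies leave protein A faster after binding antigen. A buffer-only reference underestimates this loss, so binding offset by shedding can resemble equilibrium. Sharing a constant region does not predict the behaviour.

I would therefore follow equally loaded protein A sensors for two hours in 400 nM antigen, unrelated protein and buffer, alongside an unrelated antibody in antigen. If only the matching pair falls faster than the reference, I would measure with covalently coupled antibody. Otherwise I would use capture with buffer subtraction, after confirming that covalent coupling gives matching curves and constants.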